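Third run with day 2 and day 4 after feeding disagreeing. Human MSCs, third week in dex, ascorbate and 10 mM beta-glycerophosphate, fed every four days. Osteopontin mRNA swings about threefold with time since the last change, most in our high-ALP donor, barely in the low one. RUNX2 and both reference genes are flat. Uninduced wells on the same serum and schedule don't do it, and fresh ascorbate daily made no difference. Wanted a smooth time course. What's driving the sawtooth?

My best bet is inorganic phosphate. ALP cleaves each fresh dose of beta-glycerophosphate, so free phosphate climbs by several millimolar, then drops at the next feed. Phosphate induces osteopontin without needing a change in RUNX2 mRNA, which fits both the donor difference and the quiet uninduced wells.

Less likely are glucose depletion and acidification in the denser induced cultures, or a response to each fresh dose of dex. To separate them:

1. Measure phosphate, glucose and pH in medium from both donors at 0, 6, 24, 48 and 96 hours after feeding, with matched RNA. Use a mild phosphate assay and a fresh medium blank, since strong acid can hydrolyse some substrate. Osteopontin should follow phosphate with a lag.
2. For one feed, omit beta-glycerophosphate from some high-ALP wells, keeping the dex. Losing the swing implicates phosphate.
3. Give the low-ALP donor 3 mM sodium phosphate instead. A rise in osteopontin would show that bypassing ALP is enough.

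If the swing survives omission, feed more often with a larger volume, and test a dex-only top-up.

If it is phosphate, replace beta-glycerophosphate with 3 mM sodium phosphate (a 0.3 M, pH 7.4 stock diluted 1:100), so the dose no longer depends on ALP. Keep some induced wells without added phosphate as a baseline. This may not hold in every lab, so confirm that phosphate stays steady in spent medium and that both donors still mineralise. Feeding every two days with 2 to 5 mM beta-glycerophosphate is a fallback that should damp the swing without removing it.

For a smooth curve, always harvest at the same interval after feeding, say 48 hours. Your existing day 2 and day 4 samples can be plotted as separate series. Bear in mind that donor differences in osteopontin may partly reflect ALP activity.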